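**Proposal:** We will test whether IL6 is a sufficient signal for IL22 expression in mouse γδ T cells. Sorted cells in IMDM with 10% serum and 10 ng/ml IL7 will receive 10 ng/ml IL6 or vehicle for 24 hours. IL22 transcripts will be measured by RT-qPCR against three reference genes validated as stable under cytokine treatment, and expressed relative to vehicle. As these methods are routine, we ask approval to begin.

**Review:** A shifting reference gene is the standard objection to such work, and your validated panel answers it.

My concern is that the treatment is only ever tested on top of another active signal. Matching that signal across groups shows that the treatment made a difference in its presence. It cannot show that the treatment would work without it, because an effect requiring both is missing from the control. Dividing by the control is no more of a cure than subtracting it.

The other signal in this proposal is IL7. A large fold change could reflect the two cytokines acting jointly, and would be published as proof that one is enough.

Although supplied for survival, IL7 can act synergistically with IL6 on IL22 production, with little effect alone. The evidence is limited to one mouse T lymphoma line, so γδ cells may differ, but your claim depends on finding out. Please wash the cells into IL7-free medium and test 0, 1, 10 and 50 ng/ml IL6, each with and without 10 ng/ml IL7. Put expression on one linear scale and compare the IL6-dependent increase between arms across independent sorts.

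Count viable cells before lysis and include a positive control, such as IL23 with IL1β, in both arms, because failing cells may respond poorly to anything. Should withdrawal harm them, shorten the stimulation, or retain the minimum protective dose and claim only induction in the presence of IL7.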